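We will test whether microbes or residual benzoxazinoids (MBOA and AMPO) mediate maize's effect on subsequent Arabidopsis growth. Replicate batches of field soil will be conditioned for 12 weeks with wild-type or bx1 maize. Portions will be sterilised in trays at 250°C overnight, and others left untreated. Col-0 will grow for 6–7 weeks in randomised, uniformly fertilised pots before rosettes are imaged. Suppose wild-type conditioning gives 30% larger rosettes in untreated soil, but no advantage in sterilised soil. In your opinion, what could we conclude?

The obvious reading is that microbes mediate the benefit, since it disappears when they are killed. That requires sterilisation to leave the competing explanation, the residual benzoxazinoids, intact.

Sterilising treatments can damage chemicals too, and whereas irradiation might largely spare small molecules, a night at 250°C is severe enough to begin charring soil organic matter. MBOA would be expected to decompose or volatilise substantially, and AMPO cannot be assumed to survive. Both hypotheses therefore predict that the advantage will vanish. Baking also releases ammonium and manganese and changes wetting, which could mask growth differences despite uniform fertiliser.

To separate the explanations, use gamma or X-ray sterilisation and measure both compounds before and afterwards. Then reinoculate a common sterile soil with washed microbes from each conditioned soil, and separately add MBOA and AMPO at their measured concentrations.

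As designed, the experiment would show that wild-type conditioning gives 30% larger rosettes and that baking abolishes the advantage. Whether microbes or residual benzoxazinoids cause it would remain unresolved.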